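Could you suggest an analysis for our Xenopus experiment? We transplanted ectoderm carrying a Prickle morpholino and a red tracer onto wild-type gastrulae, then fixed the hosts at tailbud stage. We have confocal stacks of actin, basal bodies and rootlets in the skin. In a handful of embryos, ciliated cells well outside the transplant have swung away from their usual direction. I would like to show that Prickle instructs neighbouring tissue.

Start with how each transplant healed. In the hydrozoan Clytia, a badly integrated graft can become an aboral pole and turn distant host cells with no candidate knocked down, so turning alone cannot implicate Prickle.

1. Hide the polarity channels and reslice the actin stacks from uncompressed specimens. Projections conceal bulges.
2. Against ungrafted skin, flag protrusions, rosettes and smooth borders ringed by elongated cells.
3. Treat control-morpholino transplants identically. Report flagged fractions, and judge Prickle from flush, unflagged grafts only.
4. Compare circular means and spreads inside, ahead of, beside and behind each graft, with embryos as replicates.
5. Confirm in flat mosaics made by blastomere injection.

Watch the flanks. Clytia's false poles reorient cells all round, whereas core polarity knockdowns reverse aboral neighbours and spare oral and lateral ones. A nearby Wnt3 source masks that reversal, so record the distance to any orienting cue you know of.

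Those patterns rest on few embryos and may differ in frogs. Turning that is specific to well-healed knockdown grafts could well be real.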